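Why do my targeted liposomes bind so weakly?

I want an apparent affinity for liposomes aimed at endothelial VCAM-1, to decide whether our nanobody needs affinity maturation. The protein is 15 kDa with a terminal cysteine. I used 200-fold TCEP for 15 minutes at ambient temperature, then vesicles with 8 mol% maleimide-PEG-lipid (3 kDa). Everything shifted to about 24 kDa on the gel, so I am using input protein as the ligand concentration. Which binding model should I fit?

A fit now could blame the nanobody for a defect in the conjugate. Your shift corresponds to (24 − 15)/3 = 3 lipids, whereas one would give about 18 kDa. That much TCEP can open the buried disulfide, letting a dense maleimide surface pin the protein at three points. Coupled protein therefore may not equal active ligand.

Remake it with the same TCEP excess for 5 minutes at room temperature or 15 on ice, and desalt right away. Use 4 mol% maleimide-PEG-lipid, making up the difference with methoxy-PEG-lipid. Going much lower sacrifices yield.

Run quenched, undialyzed samples from both recipes beside free nanobody. You want most protein coupled and most conjugate near 18 kDa. If the heavy band gives way, odd PEG migration is a poor explanation for it.

Then confirm specificity with receptor-negative cells and free nanobody competition, and repeat your titration. The anchor count is only inferred from the gel, and harm to binding is not established, so compare both preparations before committing to maturation.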